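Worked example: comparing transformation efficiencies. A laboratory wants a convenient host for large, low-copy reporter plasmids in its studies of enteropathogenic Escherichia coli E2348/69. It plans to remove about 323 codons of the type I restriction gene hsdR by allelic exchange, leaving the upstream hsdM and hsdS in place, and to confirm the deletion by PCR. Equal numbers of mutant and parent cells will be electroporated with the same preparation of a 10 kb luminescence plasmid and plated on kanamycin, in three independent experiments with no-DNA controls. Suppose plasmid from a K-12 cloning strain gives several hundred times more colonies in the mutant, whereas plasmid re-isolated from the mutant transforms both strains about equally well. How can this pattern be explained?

Let's draw the three subunits. HsdS recognises a sequence, HsdM methylates it, and HsdR lets the complex cut DNA whose sites are unmethylated. HsdM and HsdS work as a methyltransferase without HsdR, so our mutant should have lost restriction while keeping modification.

Now we follow the plasmid. Grown in K-12, it lacks the E2348/69 methylation pattern, since any K-12 type I methylation marks a different sequence. The parent destroys most incoming copies, while the mutant lets them establish and methylates them. When we re-isolate that plasmid, it carries the marks the parent treats as its own, so it survives in both strains.

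Could the mutant simply take up DNA or survive the pulse better? We would need a several-hundredfold advantage, and it should appear with both preparations. Equal transformation with the re-isolated plasmid rules that out as the main cause. Differences in DNA quality don't explain it either, because each comparison uses one preparation for both strains.

We might also wonder whether the deletion alters adherence or secretion. There is no particular reason to expect that with methylation preserved, and neither trait determines kanamycin-resistant colony counts after electroporation. It is a question for later infection experiments and has no bearing on this interpretation.

So we explain the pattern by host-controlled restriction and modification. The HsdR-dependent system is a major barrier to this K-12-derived plasmid, and the deletion removes that barrier. The mutant is restriction-negative but modification-positive, which is why plasmid passed through it transforms the parent just as well as the mutant.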